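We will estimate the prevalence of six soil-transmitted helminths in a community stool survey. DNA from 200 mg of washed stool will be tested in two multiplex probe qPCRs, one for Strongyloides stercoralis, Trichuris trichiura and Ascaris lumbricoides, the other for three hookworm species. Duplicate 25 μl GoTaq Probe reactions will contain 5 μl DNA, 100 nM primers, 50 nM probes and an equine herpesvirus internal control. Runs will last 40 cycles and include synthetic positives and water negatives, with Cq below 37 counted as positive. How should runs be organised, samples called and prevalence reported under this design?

The main analytical question is whether an abundant target, such as Ascaris, could suppress a scarce one in the same tube. That would require exhaustion of shared reagents or polymerase capacity. At 100 nM, each primer supplies 2.5 pmol, so a roughly 100 bp product can consume only about 0.5 nmol of nucleotides, against roughly 20 nmol in a typical mix. The abundant reaction therefore runs out of its own primers early, leaving capacity for the others. Competition might slightly delay a borderline signal, but is unlikely to shift prevalence materially. A weak synthetic target tested with and without an excess of the others would confirm this.

Stool inhibitors could also hide infections, but washing reduces them and the herpesvirus control reveals any substantial remainder. That control cannot demonstrate that tough Trichuris eggs have opened, so extraction should include the usual bead beating.

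The design can proceed as planned. Each plate should carry sample duplicates, synthetic positives for every target and water negatives, with a blank for each extraction batch and synthetic stocks handled separately. A run is accepted when positives fall within their established ranges and negatives show no target amplification, using fixed thresholds for each channel. A species is called positive when both wells give proper curves with Cq below 37. Discordant pairs are repeated and accepted as positive if amplification below 37 recurs. A negative call requires a valid internal control, and a delay of more than about two cycles prompts dilution or re-extraction, with unresolved samples recorded as invalid.

Prevalence should be reported for each species as positives over participants with valid results, with 95% confidence intervals reflecting any household or village clustering. Any hookworm, any helminth, co-infections and invalid samples should also be tabulated. These figures represent qPCR prevalence from a single stool, which will miss some light infections, particularly intermittently shed Strongyloides.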